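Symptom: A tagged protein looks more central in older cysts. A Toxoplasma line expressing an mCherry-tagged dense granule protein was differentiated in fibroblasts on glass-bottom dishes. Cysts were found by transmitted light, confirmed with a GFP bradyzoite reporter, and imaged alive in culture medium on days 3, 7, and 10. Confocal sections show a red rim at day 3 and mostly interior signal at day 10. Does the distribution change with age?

These images arise from the tag's own fluorescence, so they record where it sits in an intact cyst. A false inward shift can occur in antibody-stained samples, because saponin kept in the buffers can strip a membrane-associated protein such as GRA5 from mature cysts while largely sparing young ones. These cysts were imaged alive in medium and never met a detergent. Extraction cannot explain the pattern, and there is no need to compare permeabilization treatments.

Go ahead with the usual analysis.

1. Use unsaturated images taken with matching settings, and choose the widest plane of each cyst.
2. Outline the cyst from the transmitted-light image and subtract background.
3. Measure mean red intensity in concentric layers from the edge inward.
4. At each age, divide the number of cysts with a rim by the number imaged, and compare independent cultures.

If the shift is reproducible, report that the tagged protein becomes more interior as cysts mature. As with any fusion, the conclusion applies to the tagged form.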